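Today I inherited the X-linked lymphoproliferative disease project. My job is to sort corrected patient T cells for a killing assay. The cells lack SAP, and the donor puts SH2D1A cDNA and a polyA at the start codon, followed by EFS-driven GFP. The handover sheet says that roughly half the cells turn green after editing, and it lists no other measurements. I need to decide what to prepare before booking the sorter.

Green tells me only that the donor is present. EFS may suppress the native promoter despite the polyA, leaving essentially no SAP. The evidence is limited, so I will check by staining SAP in edited, unedited and healthy cells. I will divide the background-corrected SAP-positive fraction by the GFP-positive fraction and sort only if that is near one, with normal SAP intensity. If SAP is missing despite correct integration, I will rebuild the donor as stopless cDNA, P2A, GFP, WPRE and polyA. Without an internal promoter, GFP will depend on the SAP transcript.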